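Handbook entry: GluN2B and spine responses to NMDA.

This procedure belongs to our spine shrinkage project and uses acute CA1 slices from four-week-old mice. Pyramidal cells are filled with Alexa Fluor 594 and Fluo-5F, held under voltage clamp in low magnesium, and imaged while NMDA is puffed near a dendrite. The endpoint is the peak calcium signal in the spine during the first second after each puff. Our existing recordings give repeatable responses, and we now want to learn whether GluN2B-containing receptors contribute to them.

Use the standard inhibitor, Ro 25-6981. A different choice is needed when the endpoint is lasting NMDA-induced volume loss, which can proceed through agonist binding to GluN2B even with current reduced. That question requires a competitor at the glutamate site, such as conantokin-G. Here the endpoint is immediate calcium entry, and ion flow is exactly what Ro 25-6981 reduces.

1. Let the dyes equilibrate for about 20 minutes after break-in, because continued loading changes the apparent response.
2. Include tetrodotoxin and NBQX, and hold voltage and magnesium constant. This limits network activity and keeps the channel's magnesium block steady.
3. Record at least five baseline responses to brief, well-spaced puffs. Keep pipette position and pressure fixed so that each delivers the same dose, and check that the indicator is not saturated, since saturation hides inhibition.
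4. Wash in 1 µM Ro 25-6981 for 20–30 minutes while continuing the puffs. The block develops slowly and depends on activity, so wait for a plateau before collecting five more responses.
5. Interleave vehicle recordings of equal length, because rundown can resemble a drug effect. Use a fresh slice each time, as the drug washes out poorly.
6. Subtract background and calculate ΔG/R, the rise in green fluorescence divided by red fluorescence. The red channel corrects for differences in spine size.
7. Divide each cell's final response by its baseline response. Then calculate inhibition as 1 − (mean drug ratio / mean vehicle ratio), averaging within animals first because cells from one mouse are not independent.

A reduction beyond that in vehicle supports a GluN2B contribution. Report it as the Ro-sensitive fraction of the calcium signal, since receptors containing both GluN2A and GluN2B are only partly blocked.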